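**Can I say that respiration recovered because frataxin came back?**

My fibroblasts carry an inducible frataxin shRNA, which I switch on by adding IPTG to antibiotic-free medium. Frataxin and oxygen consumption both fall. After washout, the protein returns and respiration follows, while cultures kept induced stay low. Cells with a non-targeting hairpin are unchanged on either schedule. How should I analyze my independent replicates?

Most people would test the hairpin × washout interaction, and that is right here. It can mislead when the inducer is doxycycline, which inhibits mitochondrial translation and may selectively harm deficient cells. Then you would restore near-normal protein with an shRNA-resistant transgene under continued drug, although labs report mixed results and the sensitivity needs checking in independently depleted cells. You used IPTG, which does not inhibit mitochondrial ribosomes. Fit respiration against hairpin, washout and their interaction, blocking by replicate, and present the protein time course as support for frataxin-driven recovery.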